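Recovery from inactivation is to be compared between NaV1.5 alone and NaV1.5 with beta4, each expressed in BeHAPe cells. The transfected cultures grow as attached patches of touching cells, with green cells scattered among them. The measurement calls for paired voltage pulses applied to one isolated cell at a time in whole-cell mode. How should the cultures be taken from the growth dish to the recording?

A gigaohm seal needs smooth membrane, and BeHAPe cells bleb when given fresh medium or sheared. Ordinary resuspension and trituration therefore undermine the recording. To avoid fresh medium, wash, resuspend and plate in filtered medium harvested from a culture one week past confluence. To avoid shear, let a 10 µm mesh, with pores about one cell wide, replace nearly all pipetting. The working protocol lifts cells with Versene the day before recording, though that choice lacks a reported comparison. Since morphology lasts only about 30 minutes in bath, transfer dishes individually.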